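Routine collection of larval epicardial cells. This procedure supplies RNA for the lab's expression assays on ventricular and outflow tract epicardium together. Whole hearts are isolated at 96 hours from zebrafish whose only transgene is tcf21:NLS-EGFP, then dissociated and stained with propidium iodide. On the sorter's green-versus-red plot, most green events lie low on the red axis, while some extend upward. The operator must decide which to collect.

The red signal here comes from a viability dye. In larvae that also carry myl7:mCherry-CAAX, rejecting red events removes weakly labeled ventricular epicardium, but these fish have no myocardial reporter, so ordinary gating applies.

1. Run unstained and single-color controls, because green spillover can shift the red threshold.
2. Select singlets, because clumps bring in other cell types.
3. Reject red-positive events, because dye entry indicates damaged membranes.
4. Collect the remaining green cells, because they are the intact epicardial cells needed for RNA.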